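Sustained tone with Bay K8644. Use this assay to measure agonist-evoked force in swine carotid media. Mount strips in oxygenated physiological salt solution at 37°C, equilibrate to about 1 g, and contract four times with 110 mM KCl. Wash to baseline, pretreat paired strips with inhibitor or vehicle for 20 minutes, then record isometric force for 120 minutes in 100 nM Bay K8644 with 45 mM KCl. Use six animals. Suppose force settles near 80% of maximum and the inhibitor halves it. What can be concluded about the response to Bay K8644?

Consider what a muscle cell experiences when you change the bath. Potassium rises roughly tenfold, depolarising it from around −55 mV to roughly −30 mV. Its L-type calcium channels open, myosin is phosphorylated, and force develops within minutes. Bay K8644 prolongs those openings, but the cell would contract without it, and it stays depolarised for the whole two hours.

The difficulty is therefore attribution. Potassium would have to contribute very little for you to call this Bay K8644 tone, yet 45 mM KCl alone is likely to give roughly half or more of maximal force in carotid media. Depolarisation also engages calcium sensitisation through Rho kinase, giving an inhibitor plenty to act on. Your vehicle strips cannot separate these contributions because they receive both stimuli.

You can conclude that the combination sustains about 80% of maximum and that the inhibitor lowers this to about 40%. You cannot tell how much force Bay K8644 adds or whether that part is inhibited, since the entire drop could come from the potassium response. Add time-matched strips in 45 mM KCl plus the Bay K8644 solvent, with and without inhibitor, and compare the increments. A near-threshold KCl concentration, roughly 10–20 mM, would isolate the drug's effect better.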